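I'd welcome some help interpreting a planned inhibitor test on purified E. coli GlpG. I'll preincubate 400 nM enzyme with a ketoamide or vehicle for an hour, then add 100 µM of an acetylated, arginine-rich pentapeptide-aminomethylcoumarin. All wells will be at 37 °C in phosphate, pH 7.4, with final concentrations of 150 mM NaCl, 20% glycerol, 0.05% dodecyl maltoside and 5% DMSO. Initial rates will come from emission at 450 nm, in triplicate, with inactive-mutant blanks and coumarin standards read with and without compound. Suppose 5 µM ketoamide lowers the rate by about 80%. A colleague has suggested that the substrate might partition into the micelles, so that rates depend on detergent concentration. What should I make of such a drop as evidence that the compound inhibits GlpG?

Micelle partitioning matters most for hydrophobic substrates, particularly transmembrane peptides, whose effective concentration falls as detergent is added. A short, arginine-rich peptide should remain largely in water, and nonionic dodecyl maltoside offers no charge attraction, although the coumarin may promote weak association. At 0.05%, the detergent is about 1 mM and micelles occupy roughly 0.05% of the volume, so sequestering half the substrate would require a partition coefficient of around 2,000. That is unlikely for this peptide.

More decisively, detergent is identical in compound and vehicle wells, so any partitioning affects both. To create an 80% drop, 5 µM ketoamide would have to remove most of the available 100 µM substrate, or radically alter micelles containing a roughly 200-fold excess of detergent. Neither is plausible. A hydrophobic ketoamide could itself partition, but that would alter its apparent potency while leaving the inhibition real.

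Optical interference is another possibility, since the compound might absorb light or quench the released coumarin. It would have to suppress about four-fifths of the signal, which the standards with and without compound would readily expose. The inactive-mutant blanks likewise account for spontaneous hydrolysis and, if purified in the same way, contaminating proteases.

With those controls behaving normally and the traces linear, the drop is good evidence that the ketoamide inhibits GlpG, leaving about 20% activity under these conditions. The compound is in roughly twelvefold excess over enzyme, and the preincubation allows time for slow binding. A single concentration does not establish affinity, mechanism or selectivity, so the useful next step is a dose–response curve at fixed detergent, using a tight-binding fit if the IC50 approaches the 400 nM enzyme concentration. A detergent titration could address the colleague's suggestion directly, but the conclusion does not depend on it.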